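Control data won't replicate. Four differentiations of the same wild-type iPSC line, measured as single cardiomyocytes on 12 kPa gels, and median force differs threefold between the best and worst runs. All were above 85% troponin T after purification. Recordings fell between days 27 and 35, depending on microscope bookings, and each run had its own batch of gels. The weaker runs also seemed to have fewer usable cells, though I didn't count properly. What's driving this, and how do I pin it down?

Most likely you're seeing real differences in cell maturity and health between differentiations, with gel batch a close second. Your data can't separate them yet, because each run had its own gels.

Troponin T tells you that the cells are cardiomyocytes, but says little about how well they contract. Fewer usable cells in the weak runs hints at stress from selection or replating, although poor protein coupling to the gel would also reduce both yield and force. Stiffness errors matter too, since a gel that's really 24 kPa halves your calculated force if you assume 12. The eight-day age range probably contributes less, unless it also changed how long the cells sat on the gels.

Start with your existing data. Plot force against age, days on gel and cell area, and reanalyse everything with identical settings. If normalising to area shrinks the gap, look at spreading and maturity. Check beat rate and recording medium too, since RPMI has about 0.4 mM calcium against 1.8 mM in typical Tyrode's. Measure any leftover hydrated gels by indentation.

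Then run a crossed experiment, with two or three differentiations each plated on the same two gel batches, ideally including frozen cells from your best and worst runs. Use three gels per combination and 10 to 15 cells per gel, and measure each batch's modulus. If force follows the differentiation, stain for alpha-actinin and tighten selection length, any recovery period and dissociation time. If it follows the gels, standardise polymerisation and use fresh APS and linker. Count attached, beating and usable cells in fixed fields so that you can test your impression about yield.

If the weak runs sat longest on gels, consider the culture medium too, since single cells returned to glucose after lactate selection can weaken and die sooner than those kept in lactate. This varies between labs, so split a batch between the two and compare force and survival through day 35 before switching.

From then on, book the microscope first and work backwards, for example recording on day 30 after six days on gels, at 37°C with fixed calcium and pacing. Micropatterning 7:1 rectangles reduces shape variation, and a frozen reference batch on every set of gels exposes technical drift. Some variation will remain, so run comparisons side by side and treat each differentiation as your replicate.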